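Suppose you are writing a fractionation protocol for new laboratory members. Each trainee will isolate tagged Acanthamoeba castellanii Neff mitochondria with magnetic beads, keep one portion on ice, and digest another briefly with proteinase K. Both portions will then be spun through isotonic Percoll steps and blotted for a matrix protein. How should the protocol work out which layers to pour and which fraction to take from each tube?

Mitochondria sink until a denser layer supports them. Their position therefore reflects mass per volume, and removing protein need not raise them.

The untreated portion stops at 25%/35%. The digested portion bands denser, passing through 35% Percoll, although both membranes still look intact by electron microscopy. It follows that a single collection height would miss the digested sample's main band, and that catching this band requires a denser layer underneath.

Have trainees pour 25/35/50% gradients and locate each main band before pipetting. Specify 25%/35% for the untreated tube and 35%/50% for the digested one.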